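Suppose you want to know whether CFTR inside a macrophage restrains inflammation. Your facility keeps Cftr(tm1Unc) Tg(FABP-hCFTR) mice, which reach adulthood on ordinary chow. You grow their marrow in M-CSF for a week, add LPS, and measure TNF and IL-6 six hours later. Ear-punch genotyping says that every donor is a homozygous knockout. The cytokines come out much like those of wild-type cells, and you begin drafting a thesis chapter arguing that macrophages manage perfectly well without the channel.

Look at the second half of that strain name. Tg(FABP-hCFTR) is a human CFTR transgene, added to prevent intestinal obstruction. Its promoter is meant to be intestinal, but marrow macrophages express it too, at roughly the RNA level of the normal mouse gene. You have probably compared two sets of cells that both contain CFTR, which tends to hide an effect. More mice won't help, and neither will putting the transgene in your controls.

The change that matters most is the donor. Take nulls, F508del mice or G551D mice, make sure the line isn't gut-corrected, and use wild-type littermates. If obstruction makes that impractical, delete Cftr with LysM-Cre, use Cre-matched controls, and measure how complete the deletion is.

Next, examine the differentiated macrophages. Treat their RNA with DNase and run two RT-PCR assays, one specific for the disrupted mouse region and one that detects human CFTR. Include wild-type macrophages, human epithelial cells that express CFTR, and reactions lacking reverse transcriptase. If your second assay recognizes both species, a signal there with none in the mouse assay points to the transgene. Sequence the product to rule out leftover mouse transcript.

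How much is there? Subtract the reference gene Ct from the CFTR Ct to get ΔCt. Mutant ΔCt minus wild-type ΔCt gives ΔΔCt, and relative abundance is 2^(−ΔΔCt), provided both species amplify with similar efficiency.

Then check protein with an antibody that recognizes both species, ideally beside transgene-free null cells. Point mutants can keep their RNA and protein, so they need a functional test instead.

Your chapter should say that these cells lack mouse Cftr but probably express human CFTR. Whether the transgene actually restores function is unproven, so repeat the stimulation in verified deficient cells before deciding what macrophages can do without.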